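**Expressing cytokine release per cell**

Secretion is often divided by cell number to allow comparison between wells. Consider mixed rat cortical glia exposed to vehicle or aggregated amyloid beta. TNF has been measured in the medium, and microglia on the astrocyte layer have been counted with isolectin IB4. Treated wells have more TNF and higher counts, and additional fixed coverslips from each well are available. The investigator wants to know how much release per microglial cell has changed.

The denominator must first be recounted. IB4 can highlight round, activated microglia while leaving ramified ones indistinguishable from astrocytes, so vehicle wells probably lose the most cells. Missing half would double their apparent output per cell and could conceal a treatment effect. Label the remaining coverslips for Iba1 or CD11b, count nuclei in positive bodies, scale to the well's growth area, and divide the amount of TNF by that total. Because evidence for this undercount is only qualitative, estimate it locally by comparing lectin and antibody counts on double-stained vehicle coverslips.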